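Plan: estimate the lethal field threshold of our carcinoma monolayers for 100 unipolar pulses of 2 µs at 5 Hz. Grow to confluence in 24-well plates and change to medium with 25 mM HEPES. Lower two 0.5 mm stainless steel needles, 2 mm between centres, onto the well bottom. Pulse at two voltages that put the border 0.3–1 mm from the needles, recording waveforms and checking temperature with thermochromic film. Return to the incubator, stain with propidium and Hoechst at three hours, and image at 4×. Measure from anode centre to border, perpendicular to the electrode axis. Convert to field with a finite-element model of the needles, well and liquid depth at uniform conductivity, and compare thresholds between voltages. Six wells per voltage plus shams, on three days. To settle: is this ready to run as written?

With unipolar pulses and steel needles, electrode chemistry could kill cells and be mistaken for a field effect. However, your total energized time is only 200 µs. Assuming roughly five to ten amperes, that passes one or two millicoulombs, producing at most about 10 to 20 nanomoles of acid. The few microlitres surrounding the anode contain roughly 100 nanomoles of HEPES, so severe acidification should stay near the metal. Dissolved iron is limited by the same small charge.

Heating could also enlarge the lesion. At an illustrative border field of 4 kV/cm, the rise would be roughly ten degrees if no heat escaped. The train lasts twenty seconds, though, while heat spreads over a millimetre in a few seconds and also drains into the needles. The actual rise should be smaller, and your film checks for sustained warming. Arcing or voltage droop would show in the waveforms.

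Uniform conductivity would be questionable in tissue, where electroporation redistributes current. Here, nearly all the current flows through medium far deeper than the monolayer, and you model that depth. Needles touching the insulating bottom give an essentially horizontal field at the cells. Your border distances avoid the steepest gradients at the metal, and measuring from the anode centre gives a clear coordinate for the model. Comparing two voltages is also useful, since a true field threshold should stay the same as the border moves.

Propidium could overstate death if added before membranes reseal, but three hours in the incubator should allow reversibly porated cells to exclude it. Hoechst shows where cells remain, and shams reveal scraping by the needles. Some cells may die later, so the threshold describes death at three hours, which is a reasonable endpoint.

I would run this as written. I am fairly confident that chemical injury, heating and model error pose only small risks to the estimate, and the checks already included should reveal any that prove larger than expected.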